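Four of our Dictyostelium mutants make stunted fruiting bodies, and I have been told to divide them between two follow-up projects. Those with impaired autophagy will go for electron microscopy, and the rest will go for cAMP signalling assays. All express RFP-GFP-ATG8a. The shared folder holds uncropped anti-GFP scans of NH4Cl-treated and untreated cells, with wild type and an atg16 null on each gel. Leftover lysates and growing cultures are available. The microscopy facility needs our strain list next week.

The allocation will only be as good as my measure of cleavage. If I simply read free GFP at 27 kDa, I could find next to nothing in any lane, conclude that no mutant differs from wild type, and send all four to the signalling project. With this reporter and treatment, the fluorophores can remain linked after ATG8a is gone. The resulting 54 kDa band looks like a halfway stage, yet it can be the only detectable product of autophagy.

Here is my order of work.

1. I'll confirm that all treated cultures had the same two rounds of 100 mM NH4Cl, two hours apiece, since slowing digestion affects how much product builds up.
2. I'll predict the masses with linkers included and make sure that the scans span 20–100 kDa.
3. I'll probe leftover lysate for RFP and, if we have the antibody, ATG8a. The band near 70 kDa should contain both, while the one near 54 kDa should contain RFP and lack ATG8a.
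4. Before judging any unknown, I'll verify that the 54 kDa band is reduced in the atg16 null. It need not vanish. Support for this readout comes from only one construct and treatment, so our own controls must bear it out.
5. From the background-corrected GFP scans, I'll compute fraction cleaved = 54 kDa signal / (54 kDa signal + 70 kDa signal). This lets me compare strains but gives no degradation rate.
6. I'll look at 27 kDa. A blank is acceptable, and an autophagy-dependent band gets added above and below the division line.
7. I'll image treated live cells and count red-only puncta as a share of red-only plus yellow ones.

Mutants consistently below wild type on both blot and imaging will go for electron microscopy. Those resembling wild type will go to signalling, and I'll repeat any with conflicting readouts before assigning them.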